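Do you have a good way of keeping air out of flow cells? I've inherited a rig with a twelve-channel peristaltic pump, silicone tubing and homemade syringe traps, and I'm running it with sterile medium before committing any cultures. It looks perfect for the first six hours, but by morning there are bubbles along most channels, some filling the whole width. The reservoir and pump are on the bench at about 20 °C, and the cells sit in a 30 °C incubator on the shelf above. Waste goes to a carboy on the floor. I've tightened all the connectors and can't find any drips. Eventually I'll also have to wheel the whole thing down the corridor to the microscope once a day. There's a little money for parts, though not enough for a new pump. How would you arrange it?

Your medium is most likely releasing dissolved air as it warms from 20 to 30 °C, and the drop to the floor makes that worse by putting the channels under suction. I'd arrange it this way:

1. Keep the reservoir at 30 °C or a few degrees above, in the incubator or a water bath, with a sterile vent filter. Let it cool only to that temperature after autoclaving, or equilibrate it overnight.
2. Have the pump push medium through the traps and then the cells. Put the traps upright inside the incubator, just before the inlets.
3. Raise the vented waste bottle so the outlets drip 10 to 20 cm above the cells, giving slight back pressure.
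4. Shorten the silicone runs, since silicone admits air under suction without ever dripping.

Run it sterile for 48 hours. If bubbles persist, see where they start. Any before the pump suggest a leaking suction joint or blocked vent, while one bad channel suggests its trap or seal. Spend the money on luer stopcocks, less permeable tubing such as PharMed, and replacements for leaky traps.

For transport, fix the cells and traps to one tray. Stop the pump, close the inlets and then the outlets, and keep everything warm. Reopen the outlets first, then the inlets, before restarting, or the pressure can crack a coverslip.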